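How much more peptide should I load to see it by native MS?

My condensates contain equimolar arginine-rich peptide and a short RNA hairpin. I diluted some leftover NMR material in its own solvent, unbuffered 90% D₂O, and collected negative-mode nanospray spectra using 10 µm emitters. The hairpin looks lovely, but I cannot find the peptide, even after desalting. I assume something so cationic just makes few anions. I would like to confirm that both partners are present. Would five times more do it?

Change the solvent before changing the loading. Cationic peptides can ionize well in negative mode from H₂O yet vanish from heavy water, where RNA survives. The apparent reason is extra sodium adduction, which divides one peak into many weak ones, even in desalted material.

The key experiment is the same mixture in H₂O, at identical concentration and emitter size. Add samples at about 10, 25, 50 and 90% D₂O to follow the decline. Spray each more than once, switching polarity on the same emitter without retuning. Using each species' strongest peak, calculate loss = S/N in H₂O ÷ S/N in D₂O, where S/N is signal-to-noise. Suppression shows as a much greater loss in negative mode, together with growing sodium ladders spaced by 22/z, or 21/z where sodium replaces deuterium. Few analytes have been characterized, so this check matters for yours.

If you must keep the D₂O, move to emitters of about 1 µm. Ammonium acetate and in-source activation near 100 V also restore some signal, although activation can dissociate complexes. Get proportions by quantitative NMR, because in H₂O the peptide may hide your hairpin.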